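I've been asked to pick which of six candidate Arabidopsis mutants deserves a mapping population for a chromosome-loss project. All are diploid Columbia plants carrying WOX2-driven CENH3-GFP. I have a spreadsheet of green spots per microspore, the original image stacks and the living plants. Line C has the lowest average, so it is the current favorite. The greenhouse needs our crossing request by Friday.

Before I commit months to C, I need to know how old those spores were. The reporter only appears at the late uninucleate stage. Meiocytes, tetrads and young spores typically have one autofluorescent green dot instead, which disappears around mid-uninucleate. A low average could simply mean that someone picked smaller buds.

I'll reopen the stacks and keep only big, vacuolate spores with one decondensed, fully imaged nucleus and no doublets. Other labs' experience is uneven, so I'll test that cutoff myself on bud series from wild type and the normal reporter line, using the same settings. I need the wild-type dot gone and the reporter crisp.

Then I'll top up each line to three replicates of at least 100 spores and compare histograms with the normal line. Some fours are expected from merged centromeres, so those alone won't persuade me. Lines that still have excess low counts get meiosis II spreads and a tetrad check for micronuclei. Friday's request stays provisional until those support real loss.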